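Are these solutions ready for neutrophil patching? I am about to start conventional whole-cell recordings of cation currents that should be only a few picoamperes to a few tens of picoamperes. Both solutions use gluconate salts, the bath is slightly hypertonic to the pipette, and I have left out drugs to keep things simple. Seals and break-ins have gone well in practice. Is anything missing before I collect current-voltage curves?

Yes, you need an anion channel blocker. Dialysis turns on the "swelling-activated" anion current in neutrophils within minutes, even in your hypertonic bath. Gluconate is about one sixth as permeant as chloride, so it still carries outward current that you would count as cationic. Keep 100 µM NPPB in the bath throughout, after checking that it spares your channel, ideally in perforated patch. Check the residual current in your own solutions too. If you need not deliver chelators or messengers through the pipette, use amphotericin perforated patch instead, where this anion current barely appears.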